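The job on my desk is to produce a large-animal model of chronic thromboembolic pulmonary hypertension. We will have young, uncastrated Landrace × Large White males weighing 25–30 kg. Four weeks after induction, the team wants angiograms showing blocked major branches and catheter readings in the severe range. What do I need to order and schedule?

My instinct is to combine insults, perhaps clot with a drug, or beads with a ligation. That would add work and confounders that I don't need. In these pigs, long silk suture alone keeps large arteries shut and gives a mean pulmonary artery pressure (mPAP) around 50 mmHg four weeks after the final session.

So I need size 0 silk in 15 cm lengths, about 15–30 per session, and three weekly slots per pig. With the animal normocapnic on room air, I'll send one strand at a time down a pulmonary artery sheath, using saline in a 10 mL syringe. The left lung comes first, then the right, then the left again. The right cranial lobe artery stays open.

I stop when mPAP exceeds 40 mmHg in week one, 45 in week two and 50 in week three. A drop in cardiac output, a mean systemic pressure below 60 mmHg or total occlusion on angiography ends the session sooner.

Even so, roughly a quarter may die during induction. I'll request four pigs for every three we need and order the silk.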